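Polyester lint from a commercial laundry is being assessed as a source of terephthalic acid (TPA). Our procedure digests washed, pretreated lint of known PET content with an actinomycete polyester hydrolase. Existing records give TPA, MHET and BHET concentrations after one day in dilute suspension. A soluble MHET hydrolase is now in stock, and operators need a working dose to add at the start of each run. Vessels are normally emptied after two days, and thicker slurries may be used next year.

Establish the dose for the hour at which the vessel is emptied. The soluble helper can retard PET breakdown even at low doses, and its removal of inhibitory MHET repays that cost only later. One-day conversion can thus decrease with dose although two-day conversion is greatest in the middle of the range.

1. Prepare helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at the operating lint loading. Keep the polyester hydrolase fixed so that differences reflect the helper.
2. Withdraw samples at 12, 24, 36 and 48 hours. Continue if the mixtures are still catching up, because stopping early can miss the crossover.
3. Compute conversion as (TPA + MHET + BHET, in moles) × 192.2 g/mol ÷ initial grams of PET. Counting all three prevents mere turnover of MHET from looking like extra digestion.
4. Report purity as TPA moles over that sum, and TPA yield as purity times conversion. A cleaner liquor can come from less digested lint.
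5. Divide every conversion by its helper-free counterpart at the same time, and plot one dose curve per time. Points under one show net interference, and successive curves show when it ends.
6. Select the best dose at harvest and verify it in a separate ratio series. Results from other groups are mixed, so lint may behave differently.
7. Run a catalytically inactive helper, which exposes interference without the benefit of MHET removal.
8. Spike helper-free digests with realistic MHET levels and subtract the spike from the products. Little slowing means there is little inhibition to relieve.
9. Repeat the series before thickening the slurry, since more MHET accumulates and both timing and optimum may shift.

If runs must be shortened, screen fusions of the two enzymes against equimolar hydrolase alone, varying linker and domain order. Follow complete time courses, because an early lead may fade.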